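Who disappears when everyone is counted together? In Canada's FRAX fracture calculator, it is the patient with several old fractures. The calculator files that person alongside those with just one, and consequently underestimates the chance of another break, even when given bone density.

Molecules disappear too. Test a gene-editing reagent on DNA circles injected into fish embryos, and it may seem inert. Edited circles in nuclei are probably outnumbered by untouched ones elsewhere. The biology differs, but both figures drown a distinctive minority.

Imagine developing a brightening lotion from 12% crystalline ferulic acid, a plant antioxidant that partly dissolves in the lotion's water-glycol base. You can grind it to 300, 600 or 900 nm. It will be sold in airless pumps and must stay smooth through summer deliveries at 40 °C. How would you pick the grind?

An average particle size would invite the same mistake. A few overgrown crystals, like those patients or edited circles, could go unnoticed, and you might launch a gritty lotion. No correction factor would help if they sank before being sampled.

Concentrated drug nanosuspensions can sprout microscopic needles while size, size spread, surface charge and ease of remixing seem fine. The finest may be worst affected, probably because tiny crystals dissolve more easily, especially when warm. To learn whether ferulic acid follows suit, examine remixed, undiluted drops at 200× and 500×, fresh and after ten sealed days at 40 °C. Eliminate grinds with needles beyond 2 µm before calling any stable.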